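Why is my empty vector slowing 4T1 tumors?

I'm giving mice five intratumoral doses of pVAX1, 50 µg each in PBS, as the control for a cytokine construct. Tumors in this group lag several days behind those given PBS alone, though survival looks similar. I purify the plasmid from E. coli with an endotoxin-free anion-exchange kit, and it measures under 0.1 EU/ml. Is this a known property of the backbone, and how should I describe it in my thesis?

A quick write-up would say that endotoxin was excluded and CpG motifs must be responsible, and it could be crediting the sequence with an impurity's work. The Limulus assay does not see every bacterial immunostimulant, and kit-purified vector can slow tumors despite passing it. Triton X-114 extraction can largely remove that activity while leaving the sequence intact, so try it first, with endotoxin-free reagents throughout.

1. Equilibrate the detergent by mixing it with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C. Save the bottom layer without the cloudy interface. Do this three times, then refrigerate it.
2. Adjust your plasmid to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Add 0.03 volumes of the detergent, vortex, and put it on ice for 15 minutes.
4. Give it ten minutes at 37°C, then spin for two minutes at 400 × g. Use a room-temperature centrifuge, because cold remixes the phases.
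5. Move the upper phase, which holds the DNA, to a clean tube. Repeat steps 3 to 5 twice more.
6. Add 0.7 volumes of room-temperature isopropanol, pellet, and wash with cold 70% ethanol. Let the DNA dissolve in TE at 4°C for one to two days, and dilute it in PBS for dosing.

Another endotoxin test won't tell you whether this worked, since it was already negative. Inject PBS, kit-only vector and extracted vector from the same prep, matching dose and supercoiled fraction. Judge by growth curves, as survival can hide the effect. If the lag goes away, report probable contamination. If it stays, investigate sensing of the DNA itself.

Treat your cytokine construct identically and compare it with extracted vector, which may still be mildly stimulatory. This advice rests on limited evidence and the contaminant is unidentified, so rely on your own comparison for the size of the effect.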